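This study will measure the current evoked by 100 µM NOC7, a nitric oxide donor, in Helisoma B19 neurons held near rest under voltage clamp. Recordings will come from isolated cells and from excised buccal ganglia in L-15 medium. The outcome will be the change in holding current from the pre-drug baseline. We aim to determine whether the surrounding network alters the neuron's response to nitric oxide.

A current found only in isolated cells will not be taken as evidence of synaptic opposition. For B19 membrane potential, the ganglion's own NO synthase activity masks the effect of this dose, and enzyme inhibition recovers a depolarization of around 3 mV. Whether clamp currents behave likewise is unproven, so we will check that first.

If the tissue response is absent, further ganglia will be assigned to 1 to 2 hours in either 1 mM L-NAME plus 100 µM 7-nitroindazole or matched vehicle. Both arms will then receive 100 µM NOC7. The primary contrast will be the mean donor-evoked current after inhibitors minus the mean after vehicle, with its confidence interval. Baseline holding currents will also be reported.

Recovery specific to the inhibitor arm will be described as masking by endogenous synthesis. It will not be said to exclude a circuit, since NO could sustain inhibitory input. We will move on to synaptic and culture-related explanations if the current remains absent with enzyme block and donor access both verified.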